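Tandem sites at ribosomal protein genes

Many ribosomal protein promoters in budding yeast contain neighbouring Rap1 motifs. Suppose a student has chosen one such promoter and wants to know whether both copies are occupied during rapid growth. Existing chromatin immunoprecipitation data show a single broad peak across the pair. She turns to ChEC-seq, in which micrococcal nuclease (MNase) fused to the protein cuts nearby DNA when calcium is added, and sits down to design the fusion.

Her most important decision is to leave the linker long. A shorter one might be expected to confine cuts to the motif, but MNase is anchored at the protein's terminus, wherever that lies. Rap1's C-terminal domain is predicted to sit above its DNA-binding domains, and a very short linker there can eliminate detectable cleavage. On proteins with long flexible tails, shortening tends simply to leave the pattern as it was.

1. Use the standard linker of about 33 residues, followed by MNase residues 83–231. Retain the triple FLAG epitope and cloning residues, which contribute reach.
2. Inspect the regions separating the DNA-binding domains from each terminus. If another cutting pattern is needed, consider tagging the opposite end. Make a short-linker version only with a long-linker partner.
3. Check calcium-dependent digestion before building promoter mutants. A working fusion of an abundant factor smears genomic DNA by about 2.5 minutes, when free nuclear MNase has barely done so. Healthy cells and full-length protein cannot substitute for this test.
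4. Collect samples from 10 to 60 seconds and take the one with the best signal over background at known sites, usually 30–40 seconds. Minutes of digestion add background and weak-motif sites.
5. At each base, calculate fragment ends × genome size ÷ mapped fragments. Subtract the corresponding value for free MNase.
6. Align strong, isolated Rap1 motifs in one orientation and average their signal. Cuts on both flanks and between the motif's halves can give three peaks from a single site, so counting peaks will not count proteins. Compare the tandem pair with this profile and mutate each copy in turn.

Inadequate reach is a plausible explanation for short-linker failure, but it is unproven, and linker composition may also matter. Some proteins tolerate short linkers. The 33-residue design is a dependable starting point, with no claim to being optimal.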